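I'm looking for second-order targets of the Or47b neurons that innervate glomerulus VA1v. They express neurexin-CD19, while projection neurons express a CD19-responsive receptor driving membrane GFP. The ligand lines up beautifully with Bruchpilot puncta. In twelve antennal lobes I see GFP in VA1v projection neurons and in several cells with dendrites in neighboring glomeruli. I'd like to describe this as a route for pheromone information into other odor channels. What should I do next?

Hold off on that interpretation, because the extra cells may be false partners. Neurexin-targeted ligand can label other glomeruli's projection neurons despite excellent active-zone overlap, probably by triggering synthetic Notch outside synapses.

Use those cells to choose your ligand. Repeat the cross with CD19's extracellular domain placed after neuronal synaptobrevin's transmembrane segment, and separately at syndecan's amino terminus. Use a receptor bearing neuroligin's intracellular domain, expressed broadly in projection neurons only.

For all three ligands, count labeled uniglomerular neurons with dendrites outside VA1v. Reject any construct that gives more than driverless controls do, however good its staining looks. Tally multiglomerular cells separately, as they could receive genuine VA1v input.

Then compare VA1v labeling with known cell numbers, and stain for tagged receptor if cells are missing. If you increase ligand dose, recount the mismatches. Report how often each remaining candidate appears, and confirm it by electron microscopy or paired recordings.

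These fusions have been validated in few glomeruli and labs disagree, so let your own counts decide.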